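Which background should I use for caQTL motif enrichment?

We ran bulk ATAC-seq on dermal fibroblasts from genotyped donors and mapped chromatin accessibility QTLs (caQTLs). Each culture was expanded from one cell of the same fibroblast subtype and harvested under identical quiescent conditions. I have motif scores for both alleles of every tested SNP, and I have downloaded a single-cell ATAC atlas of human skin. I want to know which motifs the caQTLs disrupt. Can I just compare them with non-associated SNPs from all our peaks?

Yes, that comparison suits your material.

It would fall short if you had sequenced whole skin. A factor active in only one of the cell types would affect a small share of the peaks, and unrelated caQTLs and nonfunctional motif matches elsewhere would dilute its enrichment. You would then use the atlas to restrict both caQTLs and controls to each cell type's open regions.

Your cultures contain one cell type in one state, so your peaks already describe the cells in which the variants act. Dividing them by skin cell type would mostly shrink your counts and add tests.

Keep all caQTLs as foreground and all tested, non-associated peak SNPs as background. Call a motif altered when the allele scores differ by more than a cutoff. You can start at 2, but try nearby values because scoring scales vary. Run Fisher's exact test per motif, correct across motifs, and group redundant ones. Treat the hits as candidates until binding or perturbation data show which proteins are responsible.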